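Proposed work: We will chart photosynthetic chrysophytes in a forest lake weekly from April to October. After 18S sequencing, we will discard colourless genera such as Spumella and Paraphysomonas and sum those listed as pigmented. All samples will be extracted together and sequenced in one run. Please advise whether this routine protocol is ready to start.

Review: Batch effects would be the usual objection, but joint extraction and a single run answer it. My concern is that membership of a list decides what gets counted. A rule based on familiar cells can admit unfamiliar ones, which then inherit their supposed properties. Immunologists who count every interferon producer as antigen-specific, for example, include bystanders after a day's stimulation.

Chrysophytes have lost photosynthesis repeatedly, so unlisted colourless forms might be assigned to pigmented genera. Their growth would then be reported as an algal bloom. I only suspect this here, but it apparently occurs in freshwater cryptophytes, where removing the known heterotrophs CRY1 and Goniomonas still doesn't yield a photosynthetic curve.

As with cryptophytes, make cells scored for plastids the primary measurement. Before starting, add preserved aliquots to every collection. Count chloroplast-bearing chrysophytes in settling chambers, and score cells labelled with a validated group probe for chloroplast autofluorescence, using known phototrophs as processing controls. Plot plastidic cells per millilitre as the result, and rely on filtered reads only if season-long counts show that unexcluded colourless cells are rare.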